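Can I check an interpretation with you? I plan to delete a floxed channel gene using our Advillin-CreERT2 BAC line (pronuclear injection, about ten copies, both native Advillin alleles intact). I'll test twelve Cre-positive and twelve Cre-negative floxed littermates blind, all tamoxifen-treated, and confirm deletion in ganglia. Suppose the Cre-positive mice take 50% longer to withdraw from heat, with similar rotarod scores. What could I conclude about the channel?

The groups differ in carrying the transgene as well as in losing the channel, so the insertion or CreERT2 itself could contribute. Ten BAC copies amount to roughly one to two megabases, usually at a single site, and activated Cre can stress cells. However, a 50% delay means something like 10 seconds becoming 15. Nerve conduction from a mouse paw takes only roughly a tenth of a second even in slow fibres, so modest nonspecific slowing could not supply those seconds. The transgene would need to raise heat thresholds appreciably or disable a substantial share of nociceptors. That is possible but less likely than an effect of the targeted channel. Both native Advillin alleles are intact, similar rotarod scores argue against gross motor or proprioceptive damage, and tamoxifen exposure is matched.

Timing is the other consideration. Recombination takes days, while existing channel protein may take days to weeks to disappear from terminals. Testing early could therefore leave some function despite confirmed deletion. This would underestimate the channel's contribution and would not produce the delay.

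The likeliest reading is that the channel is needed in Advillin-expressing neurons, most plausibly the sensory afferents, for normal heat withdrawal. This does not show that it is the heat sensor, since a role in excitability or transmitter release would give the same result. If the line has never been characterised alone, tamoxifen-treated Cre-positive mice without floxed alleles would close the remaining gap, but they would be expected to respond normally.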